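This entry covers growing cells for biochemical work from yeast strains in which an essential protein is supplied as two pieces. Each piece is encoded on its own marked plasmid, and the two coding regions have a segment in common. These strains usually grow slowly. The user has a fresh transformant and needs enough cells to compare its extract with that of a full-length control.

1. Select for both plasmid markers in every plate, starter, preculture and main culture, including the last overnight. Survival demands only the protein's function, so recombination through the shared segment can restore the gene and make one plasmid unnecessary. Full-length protein can appear after one unselected night and mask defects.
2. If you need more cells, increase the volume of selective medium, because rich medium lets faster revertants spread.
3. Immunoblot each preparation for both pieces beside the control, and discard any containing full-length protein. Selection can keep it undetectable, but some recombinants could retain both markers.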